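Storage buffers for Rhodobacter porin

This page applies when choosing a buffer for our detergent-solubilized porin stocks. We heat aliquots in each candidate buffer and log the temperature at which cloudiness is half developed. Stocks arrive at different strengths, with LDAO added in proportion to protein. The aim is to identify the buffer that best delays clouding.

1. Write down both final concentrations. Proportional dosing does not ensure a fair comparison, because a stronger stock can cloud later. Additional detergent apparently more than offsets additional protein, even when most micelles are already empty.

2. In one buffer, cover a fivefold protein range with LDAO unchanged. This isolates the effect of protein, which is likely to lower the midpoint.

3. In that buffer, also cover an eightfold range with both components scaled together. Do not skip this, since the trend may run opposite to step 2. It has not been established across barrels, so our porin needs its own measurement.

4. Check circular dichroism and oligomer content before heating, because composition can alter the starting material.

5. Follow absorbance at 340 nm against matching detergent blanks at several ramps from 0.5 to 5°C/min. Speed also shifts the midpoint.

6. Adopt a low protein concentration with good folding, a complete transition and linear trends. Use identical protein, LDAO and ramp settings for every buffer, or stock strength could decide the winner.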